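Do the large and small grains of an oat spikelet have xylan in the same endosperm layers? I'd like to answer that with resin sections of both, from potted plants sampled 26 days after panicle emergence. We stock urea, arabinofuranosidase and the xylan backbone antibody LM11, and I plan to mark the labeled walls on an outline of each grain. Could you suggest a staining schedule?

Most people would begin with arabinofuranosidase, because clipping off arabinose side groups should uncover the backbone. In oat sections at this age, however, it leaves a nearly blank strip three to four cells deep below the aleurone, the surface layer of the endosperm. That strip labels strongly after NaOH, so your outlines would omit real xylan.

Soak sections of both grains in 2 M urea for 30 minutes and wash well in phosphate-buffered saline. Then **apply 0.05 M NaOH for 90 minutes at room temperature** and rinse to neutrality. Block for 30 minutes in 1% bovine serum albumin in the saline. Apply LM11 for at least an hour at room temperature and overnight at 4 °C, wash, and add your labeled secondary.

For each grain, digest one extra alkali-treated, washed section with xylanase (1 mg/mL, one hour) before blocking. Its signal should disappear when viewed at the same settings.

A brighter grain need not hold more xylan, because exposure could be incomplete and some could be extracted. Compare the two by which layers show xylanase-sensitive labeling after NaOH.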